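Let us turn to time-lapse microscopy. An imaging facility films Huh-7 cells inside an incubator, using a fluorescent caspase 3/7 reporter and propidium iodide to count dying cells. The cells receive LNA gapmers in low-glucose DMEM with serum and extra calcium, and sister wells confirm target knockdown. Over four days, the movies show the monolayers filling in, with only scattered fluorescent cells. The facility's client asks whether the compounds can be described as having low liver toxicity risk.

The detail to catch is that low-glucose DMEM still contains about 5.5 mM glucose. That lets hepatoma cells make much of their ATP by glycolysis and ride out mitochondrial injury, which appears to be part of how gapmers do harm. Even a compound that damages mouse liver may produce only a faint response. No camera can record a death that the medium has prevented, and knockdown tells you only that the oligo arrived.

So take the glucose away and supply galactose, which forces the cells to rely on oxidative phosphorylation. For 50 mL, mix 43.55 mL of glucose-free DMEM, 5 mL of FBS, 0.5 mL of 1 M galactose and 0.45 mL of 1 M calcium chloride, leaving 0.5 mL for oligo. You now have 10% serum, 10 mM galactose and 9 mM added calcium. Make a matching batch with glucose.

In both, titrate each gapmer to about 2 or 3 µM, together with one oligo known to be hepatotoxic and one known to be tolerated. Film for two to five days. Expect trouble to begin near 48 hours and cells to be lost by 72, and choose the frames that best distinguish your controls. Subtract background, then divide each viability or caspase signal by that of oligo-free wells with the same sugar and calcium, because galactose alters growth by itself.

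Trust the run only if untreated galactose cells remain healthy and the controls diverge. Draw your thresholds from those controls, and flag any concentration-dependent response in galactose, however peaceful the glucose movie looks. A stronger galactose response suggests direct or indirect mitochondrial involvement, which you can pursue with JC-1.

Bear in mind that support for this with gapmers is narrow. Calibrate it using compounds whose animal outcomes you know, and tell the client that immune effects and mouse-specific off-targets can still go unseen.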